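An agent tested only against its absence collects credit for everything that accompanies it. When bacteriologists use a sugar to turn on a replacement gene, for instance, the sugar itself can restore a metabolic mutant's lost trait. Comparing cultures with and without sugar then suggests a genetic rescue that may not exist.

Likewise, a light-based assay for tagged protein inside delivery particles can respond to untagged particles, possibly because their own proteins weakly activate the detection enzyme. A buffer blank contains no particles, so the tag receives the whole reading.

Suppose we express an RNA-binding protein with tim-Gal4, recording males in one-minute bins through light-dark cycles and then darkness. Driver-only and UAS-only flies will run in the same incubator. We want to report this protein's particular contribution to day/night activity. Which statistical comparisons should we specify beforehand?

The parents are our particle-free blank, and extra protein production accompanies our candidate as sugar accompanies the gene. Testing against parents alone could thus manufacture a contribution. Under tim-Gal4, even unrelated proteins can shift day/night activity, possibly by straining the cells, despite normal period and rhythm strength. The analysis needs additional genotypes.

1. Record matched, driven lacZ and luciferase flies concurrently, with their UAS-only controls.
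2. Calculate each fly's (D − N)/(D + N) from mean day and night activity, separately for each lighting condition.
3. Compare genotypes by ANOVA with Tukey's test.
4. Claim specificity only if the candidate differs consistently from both unrelated proteins and its parents, and UAS-only differences cannot explain this.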